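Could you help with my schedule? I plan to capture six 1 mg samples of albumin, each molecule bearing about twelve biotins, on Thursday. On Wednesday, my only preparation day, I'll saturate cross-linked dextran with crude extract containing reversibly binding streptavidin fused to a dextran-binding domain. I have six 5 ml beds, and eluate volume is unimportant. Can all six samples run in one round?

You are attaching a binder through a sizeable anchor, which raises the question of how many will fit. Anchors probably consume bead surface, and this fusion holds only about half as much albumin per ml as amine-coupled agarose. That costs you sample when the bed is too small for the load.

Your beds are generous, however, and your shortage is time. Density times albumins per tetramer gives about 5 nmol/ml × 1.5, or 0.5 mg/ml. Each bed therefore holds roughly 2.5 mg, well above your load.

Keep the fusion, since it is purified and immobilized in a single step. Load and wash the beds on Wednesday, then run all six samples together on Thursday, allowing 30 minutes of contact.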